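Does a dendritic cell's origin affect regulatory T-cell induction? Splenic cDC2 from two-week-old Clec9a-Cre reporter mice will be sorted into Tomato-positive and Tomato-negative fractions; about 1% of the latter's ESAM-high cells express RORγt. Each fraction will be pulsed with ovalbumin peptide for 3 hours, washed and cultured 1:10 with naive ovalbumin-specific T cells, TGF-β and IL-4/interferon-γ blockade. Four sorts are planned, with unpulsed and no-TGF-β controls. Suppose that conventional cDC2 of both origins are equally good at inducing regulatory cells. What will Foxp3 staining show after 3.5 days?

Peptide-pulsed dendritic cells provide antigen and costimulation, while added TGF-β drives the responding naive T cells to express Foxp3. Blocking IL-4 and interferon-γ suppresses competing fates.

Could the RORγt-positive cells tilt the Tomato-negative cultures? Some such antigen-presenting cells are good inducers of regulatory cells, partly because they activate latent TGF-β, but here every test well already receives active TGF-β. They also make up at most about 1% of that fraction, or roughly one per thousand T cells, and are outnumbered about a hundred to one by cDC2 presenting the same peptide. They are very unlikely to shift the bulk percentage beyond the variation between sorts.

After 3.5 days, both fractions should therefore give a clear Foxp3-positive population, at similar frequencies among CD4 T cells across the four sorts. Without TGF-β, T cells will activate and divide but few will express Foxp3. With unpulsed dendritic cells, they will remain largely undivided and Foxp3-negative.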